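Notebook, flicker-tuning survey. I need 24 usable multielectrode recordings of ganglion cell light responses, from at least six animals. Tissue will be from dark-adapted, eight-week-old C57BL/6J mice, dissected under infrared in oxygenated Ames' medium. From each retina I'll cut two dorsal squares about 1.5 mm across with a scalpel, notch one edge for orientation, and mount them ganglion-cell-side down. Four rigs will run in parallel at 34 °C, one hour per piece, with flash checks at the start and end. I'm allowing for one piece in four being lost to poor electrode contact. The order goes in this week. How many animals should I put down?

Two retinas at two squares each give me four pieces per mouse. Losing a quarter leaves three, so the bare arithmetic says eight animals, which also clears my minimum of six. Before ordering, I need to know whether four pieces per mouse is realistic and whether contact is the only substantial loss.

The geometry is snug. A flattened adult retina is a little over 4 mm across, so two 1.5 mm squares side by side take up much of the dorsal half, but they fit if I accept slightly imperfect outer corners. Staying dorsal also keeps me mostly in the region richer in M opsin. Cutting severs ganglion cell axons and injures a rim of tissue, yet the somata in the interior should keep firing to light for well over an hour. A small notch costs little of that interior.

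Waiting time could have made the later pieces worse than the first, especially without pigment epithelium to regenerate bleached photopigment. With four rigs, though, all four pieces from a mouse go on together, and infrared dissection preserves their dark adaptation. One hour at 34 °C in oxygenated Ames' is a modest demand, and the closing flash will reveal any rundown. Nor does the strain worry me, since C57BL/6J carries neither rd1 nor rd8. I can't see grounds for a second loss allowance.

What remains is ordinary chance. Eight mice give 32 pieces and an average of exactly 24 successes, so I would reach the target only about six times in ten. Nine give 36 pieces and an average of 27, with a standard deviation near 2.6, which raises that to about nine times in ten. Failures clustering within a bad dissection would trim those odds somewhat, but a shortfall would only mean a small repeat order.

I'll put down nine animals, eight for the expected yield and one for sampling variation. I'm reasonably sure that will be enough with the preparation unchanged.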